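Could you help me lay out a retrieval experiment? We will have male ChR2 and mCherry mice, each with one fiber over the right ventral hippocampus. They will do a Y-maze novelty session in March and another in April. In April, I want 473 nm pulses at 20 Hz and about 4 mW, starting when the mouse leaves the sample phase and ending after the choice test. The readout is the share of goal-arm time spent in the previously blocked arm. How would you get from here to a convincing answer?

Start by finding out whether your April controls can show a preference at all. In a repeat session with this light through the delay and test, tethered mice without opsin score at chance. Simply comparing ChR2 with mCherry would then leave you no deficit to detect. The light is probably to blame, although reusing a novel arm could make it less new even weeks later.

First, implant a separate set of opsin-free males and give them the planned maze history, including the interval and arm assignments. At the second session, tether them all and run two groups side by side, one with the April light and one with the laser off. Test each against 50%.

Next, act on the pattern you get.

- If both clearly prefer the novel arm, keep the schedule.
- If both are at chance, examine the assay, the tether and the repeat exposure. This does not acquit the light, so rerun the pilot once preference is back.
- If only laser-on mice lose the preference, light is implicated. Begin by covering the connector and implant, and then rerun the pilot. Flashes might distract the mice, or light might heat or otherwise affect the tissue, and a cover should help only with the former.

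Once a pilot passes, calculate power from the laser-on group's spread and margin above 50%. If it averaged 62%, for example, complete loss of preference would be 12 points and a halving would be 6. Do not substitute controls lit during the sample phase, whose preference can make a hopeless design look well powered.

In the main experiment, test mCherry mice against chance under each schedule. Should all groups sit at chance, report a failed assay, which shows neither impaired nor spared retrieval.

Book the retrieval experiment only after lit pilot controls clearly prefer the novel arm. Failing that, stimulate during the 5 min sample phase of a first session (2.5–5 mW, 20 Hz, 5 s on/5 s off) and present it as a test of encoding.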